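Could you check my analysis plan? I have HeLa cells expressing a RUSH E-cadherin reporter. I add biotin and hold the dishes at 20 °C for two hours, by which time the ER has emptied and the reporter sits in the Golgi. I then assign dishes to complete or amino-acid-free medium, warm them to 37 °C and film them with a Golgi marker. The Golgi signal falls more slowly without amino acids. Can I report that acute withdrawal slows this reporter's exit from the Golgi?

Yes, your design supports that comparison, and the usual analysis will do.

RUSH can mislead when cells are treated before or during release. The measured time then includes biotin uptake and unhooking, so a treatment that slows either can make every hooked cargo look slow. A claim of generally slower ER export would need a second release mechanism and an endogenous cargo that requires no trigger.

Your reporter, however, had already reached the Golgi before the media differed. Amino acid withdrawal cannot have delayed a release that was over, so proceed as follows.

1. Outline the Golgi in each frame using the marker, including any fragments.
2. Subtract background, correct for bleaching, and divide each cell's Golgi signal by its value at warming.
3. Fit the decline to exp(−kt), allowing a lag or plateau if needed, and calculate the decay half-time as ln(2)/k.
4. Start with about 20 cells per condition and three independent experiments, and report the starved-to-fed ratio with its confidence interval.

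If that interval lies above one, report slower Golgi exit of this reporter.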